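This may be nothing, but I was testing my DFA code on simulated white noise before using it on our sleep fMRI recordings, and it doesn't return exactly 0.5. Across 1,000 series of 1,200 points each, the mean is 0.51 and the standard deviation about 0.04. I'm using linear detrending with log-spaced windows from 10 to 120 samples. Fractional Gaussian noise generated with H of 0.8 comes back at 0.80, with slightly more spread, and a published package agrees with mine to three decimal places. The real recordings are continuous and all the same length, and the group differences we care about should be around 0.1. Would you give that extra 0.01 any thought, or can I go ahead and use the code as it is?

Go ahead and use it as it is. A bias of 0.01 is normal for DFA with finite series and short windows, and recovering 0.80 and matching a published package are the checks I'd want. The offset is a tenth of your expected effect and should largely cancel between groups with equal-length recordings.

For the real data, a few things matter more:

- Keep the windows and preprocessing identical across groups, and avoid band-pass filtering within your fitting range.
- Compare head motion and time in each sleep stage, since both can shift the exponent.
- Look at the average log-log plot for each group to confirm that it is roughly straight.

Save the simulation results for your methods section.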